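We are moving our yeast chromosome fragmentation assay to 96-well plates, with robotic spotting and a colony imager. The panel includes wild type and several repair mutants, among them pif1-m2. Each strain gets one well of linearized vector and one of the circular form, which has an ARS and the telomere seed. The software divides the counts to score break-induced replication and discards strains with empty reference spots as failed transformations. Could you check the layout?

Fill the reference wells with a seed-free CEN/ARS plasmid carrying the same marker. Your seed-bearing circle can give no colonies in competent pif1-m2 cells, so the software could discard that strain or inflate its score. This is known for only one vector, so include both circles on a pilot plate. Use equal DNA amounts and the same cell preparation for paired wells, correct for dilution and volume spotted, and divide linear counts by seed-free counts. Do this for every strain, including wild type, because scores based on different controls cannot be compared.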